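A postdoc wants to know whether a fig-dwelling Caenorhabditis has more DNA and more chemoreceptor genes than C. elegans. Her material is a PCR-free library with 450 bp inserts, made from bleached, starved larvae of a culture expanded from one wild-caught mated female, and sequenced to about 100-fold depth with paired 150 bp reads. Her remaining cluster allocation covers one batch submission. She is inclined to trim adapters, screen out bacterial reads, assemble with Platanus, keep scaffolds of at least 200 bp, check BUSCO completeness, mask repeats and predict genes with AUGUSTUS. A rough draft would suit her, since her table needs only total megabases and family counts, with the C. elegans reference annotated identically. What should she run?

A culture founded by one wild mated female is not inbred. If the species outcrosses, as most Caenorhabditis do, it began with at least four haplotypes, potentially very divergent ones. The C. elegans reference represents just one, and identical annotation does not remove that asymmetry.

Platanus is designed to merge heterozygous sequence, but sufficiently divergent alleles can still assemble separately, and a 200 bp cutoff retains nearly all such fragments. The risk is that both megabases and chemoreceptor counts rise, producing exactly the result being sought. BUSCO completeness would still look good, and even its duplication score could understate the problem, since conserved genes collapse more readily than variable receptors. The size of this inflation cannot be predicted, but it could plausibly rival the biological difference.

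Other concerns are smaller. Bleaching, starvation and read screening should remove most bacterial DNA, while a PCR-free library at 100-fold depth leaves few coverage gaps. Short inserts will collapse repeats and split some genes, which is tolerable for rough family counts but further weakens assembly length as a measure of DNA content. Read depth offers a way through, because separately assembled alleles share one locus's worth of reads, whereas true paralogues each receive a full complement.

She should run the planned pipeline with a depth correction scripted into the same submission. The job should map the screened reads back, keeping one placement per read, and take single-copy depth from the full-depth peak among unduplicated BUSCO genes. Genome size is then total nematode read bases divided by that depth. For each receptor family, it should sum the genes' depths relative to the same baseline, counting partial models by the fraction of a full-length receptor they cover in both species. Those corrected figures belong in the table, and an excess seen only in the raw assembly should not be called an expansion.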